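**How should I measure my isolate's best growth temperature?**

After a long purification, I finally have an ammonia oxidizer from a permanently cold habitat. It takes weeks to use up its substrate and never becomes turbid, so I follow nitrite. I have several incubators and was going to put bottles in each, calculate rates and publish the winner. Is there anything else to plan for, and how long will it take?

The temperature at which such an isolate first grows fastest may be too warm to sustain it. It can slow in the second passage and again in the third, so even one acclimation transfer may leave your optimum a few degrees high and your upper limit further off. Look for the fastest temperature that gives stable rates across at least three passages.

1. Inoculate triplicates at every temperature from one active culture. Try 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite. Measure nitrite on day zero, and include uninoculated bottles.
2. Set incubators 2–3 °C apart around and above your maintenance temperature. Sample warm bottles about twice a week and cold ones every two to four weeks.
3. Take each bottle's rate from the exponential stretch, as the slope of ln(nitrite) versus time. Note final nitrite too. Earlier, lower plateaus with increasing warmth signal inhibition.
4. Take the early winner, its neighbors and a maintenance-temperature control through three or more passages. This step matters most. Always transfer at the same nitrite level and dilution.
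5. Graph rate by passage. Drop temperatures where rate or final nitrite keeps sinking relative to the control, and keep transferring if you are unsure. Fit no temperature model while rates are drifting.
6. Publish the fastest stable temperature, even if it is also the warmest stable one. List short-lived activity separately.

Expect a year or more, since one cold batch can take many months. Check small nitrite gains against the blanks and for evaporation, and count cells before claiming growth at either extreme.

A 20% inoculum permits only about 2.3 doublings per passage, so gradually accumulating heat damage could explain the delay. That explanation is untested, and the evidence for the pattern is narrow. If your own rates stay level, your original winner stands.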